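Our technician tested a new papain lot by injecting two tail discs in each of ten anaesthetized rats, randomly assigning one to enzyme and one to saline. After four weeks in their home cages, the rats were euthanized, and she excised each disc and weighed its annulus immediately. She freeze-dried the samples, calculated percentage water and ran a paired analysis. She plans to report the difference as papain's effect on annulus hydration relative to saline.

Her analysis is appropriate. The reading would be doubtful after culture with free swelling, where control annulus can gain water and make treated tissue seem dehydrated. Day 0 discs from the same animals then reveal which group changed. Not every lab sees that swelling, so she should test for it in any future culture work.

These discs remained inside living rats until weighing and had no medium to absorb. She should go ahead and report the mean paired difference with its confidence interval.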